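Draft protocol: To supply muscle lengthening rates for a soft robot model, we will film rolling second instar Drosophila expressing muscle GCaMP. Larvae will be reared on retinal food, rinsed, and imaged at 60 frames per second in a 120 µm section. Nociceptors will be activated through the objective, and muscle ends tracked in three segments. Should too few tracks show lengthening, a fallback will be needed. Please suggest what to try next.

Comments: The draft cues the animal and samples its motion from a single direction. Where a cue orients the movement, missing data may reflect which face is turned to the camera, and better tracking cannot recover them. Here lengthening would mostly take place beyond the optical section, leaving the model well supplied with shortening rates and little else.

This is expected because larvae roll toward nociceptive input. Illumination through the objective shows the facing muscles contracting into the bend in about four rolls out of five, probably owing to a light gradient across the body. The fallback should address the trigger.

1. Classify all rolls by visible phase before discarding any, and record rotation direction separately.
2. If contraction dominates, activate the downstream Goro command neurons, which has yielded both views, and measure the new proportion.
3. If that stock is unavailable, schedule about six rolls for each relaxing view required. Stimulating from the opposite side should reverse the bias unless the imaging laser dominates activation, but this is untested.
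4. Calculate lengthening rates from relaxing views alone.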